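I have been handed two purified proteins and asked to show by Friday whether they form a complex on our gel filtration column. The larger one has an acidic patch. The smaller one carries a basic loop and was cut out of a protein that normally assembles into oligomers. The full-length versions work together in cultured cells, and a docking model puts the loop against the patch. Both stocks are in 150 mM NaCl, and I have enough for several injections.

The usual first move would be to drop to 50 mM NaCl, leaving enough salt to keep protein off the resin. But that could be tenfold too much. My fragment has lost the oligomer's avidity, salt screens its attraction, and the column dilutes it. Such a complex may hold at 5 mM and mostly separate at 10 mM.

So I will dialyze both stocks into 20 mM HEPES, 5 mM NaCl, pH 7.2, and run the column in that too. I will mix in a twofold molar excess of the small partner, wait five minutes on ice, and inject only if nothing precipitates.

Free basic protein may stick to the resin. I can live with that, since a high-salt wash recovers it, but its disappearance proves nothing. I need co-elution on SDS-PAGE, compared with each protein alone.

Those salt limits rest on little evidence, so I will re-equilibrate and step upward to find mine. Low salt also invites nonspecific binding, so I should book native mass spectrometry in 5 mM ammonium acetate. Friday's report will leave physiological relevance open.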